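Someone mapping chromosome contacts would naturally assume that an enzyme which cuts DNA in thin tissue sections will also cut it in thick ones. In fixed liver, however, MboI works poorly beyond about 10 µm, possibly because crosslinked tissue impedes it. In general, success on accessible material says little about an embedded target.

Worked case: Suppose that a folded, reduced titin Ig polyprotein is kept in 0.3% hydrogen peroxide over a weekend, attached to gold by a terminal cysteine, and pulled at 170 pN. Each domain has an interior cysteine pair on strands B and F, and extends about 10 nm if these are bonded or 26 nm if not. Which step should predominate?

This target is also embedded, so delivery may limit the reaction however favourable the chemistry. The cysteines lie within the fold as the DNA lies within the section, and the fold probably keeps peroxide out. Expect mainly 26 nm steps, which could be misread as showing that the pair cannot bond.

The tissue problem is solved by thinner sections, but the protein's known remedy is a catalyst. Incubate overnight with 1 mM CuCl₂ and 0.3% peroxide, free of chelators and reductants, moving from 4 °C to room temperature if necessary. Recover the attachment thiol with 20 mM TCEP for 30–60 minutes on ice, which spares well-buried bonds. After size exclusion, 10 nm steps should predominate.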